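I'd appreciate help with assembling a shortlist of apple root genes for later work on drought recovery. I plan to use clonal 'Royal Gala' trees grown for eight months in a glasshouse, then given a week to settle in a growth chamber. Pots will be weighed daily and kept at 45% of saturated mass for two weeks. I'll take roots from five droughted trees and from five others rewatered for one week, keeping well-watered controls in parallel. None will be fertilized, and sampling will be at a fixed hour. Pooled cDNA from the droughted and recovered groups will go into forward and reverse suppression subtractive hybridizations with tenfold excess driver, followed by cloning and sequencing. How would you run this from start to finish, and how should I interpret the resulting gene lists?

The transcripts begin in roots that change quickly once disturbed, so comparable fine roots should be shaken free, rinsed briefly and frozen within minutes. Prolonged washing would start rehydrating the droughted samples. CTAB extraction with lithium chloride precipitation removes most polyphenols and polysaccharides. After DNase treatment and integrity checks, equal amounts of RNA from each tree are pooled, with individual aliquots retained.

Recovered trees will be a week older, which could alter expression. However, one week is only about 3% of their age, and in a constant chamber that drift should be small beside the response to rewatering. Well-watered trees harvested on both dates will expose any exceptions.

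Poly(A) selection leaves most ribosomal and bacterial RNA behind, although fungal messages carry through. The cDNA is digested with RsaI, and each tester is split, ligated to two different adaptors, hybridized twice with driver and amplified by suppression PCR. Some shared transcripts will escape a tenfold driver excess, while modest differences and poorly amplified fragments will be lost. Depletion of a housekeeping transcript should therefore be confirmed before cloning a few hundred inserts per direction, screening them differentially, sequencing and mapping to the apple genome.

The design should deliver a useful shortlist. With droughted cDNA as tester, the list contains candidates higher in drought, and the reverse list contains candidates higher after a week of recovery. Clone counts do not measure fold change, and absence means little. Quantitative PCR on individual trees and their controls will then distinguish genes returning to baseline from those specifically altered during recovery.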